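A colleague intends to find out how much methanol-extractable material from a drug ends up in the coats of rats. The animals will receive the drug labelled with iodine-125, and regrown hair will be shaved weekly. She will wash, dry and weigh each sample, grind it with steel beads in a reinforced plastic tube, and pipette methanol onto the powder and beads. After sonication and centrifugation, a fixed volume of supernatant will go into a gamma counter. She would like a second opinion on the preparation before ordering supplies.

Review: The preparation is sound as written.

The step I stopped to consider was extraction in the grinding vessel. With hair, steel beads and these tubes, it gives a dirtier methanol extract than moving the dry powder out first. This matters in untargeted LC-MS, where contaminants can overlap with real metabolites and cause them to be discarded during blank filtering. Anyone doing that kind of profiling should weigh the powder into a clean tube before it meets solvent and normalize to the mass transferred.

Here the result comes from a gamma counter, which registers the decay of the iodine label. Nonradioactive compounds picked up during preparation produce no counts, whether they come from the plastic or the beads. There is also no ionization step for them to suppress. Keeping everything together has real benefits, since none of the weighed hair is lost and nobody has to pour radioactive dust between tubes.

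She should extract in the original tube, apply the normal background and decay corrections, and express the extracted activity per milligram of starting hair.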